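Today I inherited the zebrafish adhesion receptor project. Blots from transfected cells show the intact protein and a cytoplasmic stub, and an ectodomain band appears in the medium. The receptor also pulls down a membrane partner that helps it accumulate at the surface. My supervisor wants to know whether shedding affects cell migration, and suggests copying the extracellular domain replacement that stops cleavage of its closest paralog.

What tells me that these two paralogs are cut in the same place? So far, nothing does. Fly Robo3 is the warning here: the Frazzled domains that protect Robo1 leave it cleavable in cultured cells, yet eliminate detectable binding to its surface-promoting partner, RPTP69d. That is only one chimera and cannot predict my fish protein, but a similar failure would let me mistake a surface shortage for a shedding phenotype.

My first task is therefore to find the cut. I will purify the stub and have its new terminus identified by mass spectrometry. Then I can design a handful of short deletions and length-preserving substitutions, taking care near the membrane, where the partner might bind.

With expression matched to wild type, I want stub / (stub + intact) clearly reduced and less ectodomain released. Just as importantly, the partner must still co-precipitate and still raise biotinylated receptor relative to input. Any known ligand must bind too.

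Only then will I test migration. If every resistant mutant loses the partner, I cannot assign its phenotype to shedding alone.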